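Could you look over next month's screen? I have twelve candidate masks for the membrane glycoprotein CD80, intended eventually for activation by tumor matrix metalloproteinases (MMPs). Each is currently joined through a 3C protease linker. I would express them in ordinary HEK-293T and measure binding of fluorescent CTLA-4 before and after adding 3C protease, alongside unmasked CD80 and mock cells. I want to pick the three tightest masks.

Your regular cells will do. HEK-293T's own MMPs can strip a mask when its linker is broadly MMP-cleavable, an effect that varies between labs and needs checking once you install such a linker. All twelve of your constructs use a 3C linker, so binding before digestion fairly reflects the mask, and you need no inhibitor or knockout line.

Match surface expression and calculate (undigested − mock)/(unmasked − mock) for each candidate. Exclude any that fail to regain binding after 3C treatment, then take the three with the lowest values.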